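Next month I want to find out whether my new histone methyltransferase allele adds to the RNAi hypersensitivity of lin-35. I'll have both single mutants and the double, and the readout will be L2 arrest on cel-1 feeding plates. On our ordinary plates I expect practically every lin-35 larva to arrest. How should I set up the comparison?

I need room for the double to score higher. My instinct is to aim for 50%, but that would reject a protocol that works: OD600-matched cel-1 and vector at 2:1, fed to first-day gravid adults for 24 hours at 20°C, then a 4-hour lay on the same food. Only about 5% of lin-35 progeny arrest, against roughly half with hpl-2 or lin-61 also mutated. Dilution probably contributes, but timing may do much of the work, so I'll copy both. Before adjusting anything, I'll compare 100%, 67%, 25% and vector on one schedule. I'll test the double beside both singles even if lin-35 barely responds.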